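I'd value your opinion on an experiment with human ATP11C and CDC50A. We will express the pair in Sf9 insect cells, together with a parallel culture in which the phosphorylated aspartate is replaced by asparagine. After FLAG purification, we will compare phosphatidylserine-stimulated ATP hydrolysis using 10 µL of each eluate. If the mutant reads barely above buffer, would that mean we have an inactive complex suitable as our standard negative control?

It would mean that only if the mutant eluate contains a comparable amount of complex. A tube with hardly any flippase would also read near buffer.

This is a known problem for Drs2p–Cdc50p overexpressed in yeast. There, the equivalent mutation, D560N, sharply lowers expression and purified yield of both subunits, for unknown reasons, while the inactive dephosphorylation mutant E342Q purifies normally. Neither outcome can be assumed for ATP11C in insect cells, so check before committing to a standard control.

1. Make both the aspartate-to-asparagine mutant and the glutamate-to-glutamine mutant in ATP11C's DGET motif. Keep two or three sequence-verified clones of each.

2. Express them with CDC50A in small cultures, alongside wild type and under the same conditions.

3. Prepare membranes, load equal amounts of membrane protein, and blot for both ATP11C and CDC50A. This supplies the information that your ATPase reading lacks.

4. Compare the clones. If only the aspartate mutant is low, and it is low in every clone, take the glutamate mutant forward. If clones of one mutant disagree, suspect the clone or culture and repeat it. If both mutants are similarly low, switching will not help, and you will need more material to match the amounts. If the aspartate mutant looks like wild type, keep it.

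5. Run a pilot purification of your candidate beside wild type, and quantify both subunits in the eluates. Good expression still has to translate into recovered complex.

6. Assay equal amounts of complex with and without phosphatidylserine. Wild type should be stimulated, and an acceptable control should show no detectable stimulation.

If the aspartate mutant purifies with wild-type amounts of both subunits, your supposed reading means what you hope, and you can use it at the usual culture volume. Otherwise, scale up the glutamate mutant once it passes the yield and activity checks.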